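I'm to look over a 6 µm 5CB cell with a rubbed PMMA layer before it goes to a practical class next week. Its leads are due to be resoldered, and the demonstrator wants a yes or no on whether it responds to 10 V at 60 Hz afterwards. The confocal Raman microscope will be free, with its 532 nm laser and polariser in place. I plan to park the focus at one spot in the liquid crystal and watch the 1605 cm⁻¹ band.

My first thought is whether raw intensity is safe here. It misleads when off/on ratios from different depths in such a cell are read as differences in reorientation. Switching changes the collected signal too, and most of the apparent gap between the surfaces is optical. For that question I would divide each spectrum by its 625 cm⁻¹ band.

But I have one focus and a yes-or-no question. I won't be saying how far the molecules turn or comparing one depth with another. If part of the drop comes from the optics of the layer changing as it switches, that still tells me that the cell responds. Raw counts will do.

These are my steps.

1. I'll connect the cell and confirm that the source delivers 10 V at 60 Hz.
2. I'll set the polarisation along the rubbing direction and focus inside the 5CB, over the electrode area and away from bubbles.
3. I'll choose a modest laser power and an exposure that gives a clear 1605 cm⁻¹ peak, then leave the stage and settings alone.
4. I'll take several spectra with the voltage off, subtract the baseline, and note how much the peak height scatters.
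5. I'll apply the voltage, let the signal settle, and take the same number again.
6. I'll switch off and look for recovery, then repeat the cycle twice so that slow drift can't pass for a response.

A working cell should show a clear drop each time the voltage comes on and a return each time it goes off. If nothing changes beyond the scatter, I'll inspect the joints and test again. If the raw peak follows the voltage reversibly, I'll mark the cell as responding and hand it over.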